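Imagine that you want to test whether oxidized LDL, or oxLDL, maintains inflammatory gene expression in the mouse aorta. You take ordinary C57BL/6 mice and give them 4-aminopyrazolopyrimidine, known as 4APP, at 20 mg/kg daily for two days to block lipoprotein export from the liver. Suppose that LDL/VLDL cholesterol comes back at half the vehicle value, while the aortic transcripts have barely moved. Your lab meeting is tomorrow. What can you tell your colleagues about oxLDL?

You can tell them very little, because you haven't shown that it fell. Exposure is approximately the concentration of LDL times the oxidation per unit of LDL, each relative to vehicle. You measured the first factor. Meanwhile, the mouse carried on oxidizing what was left, and the second factor can nearly double. Half times two is one. Your treated aortas may have seen just as much oxLDL as the controls.

So here is the pilot you propose. First, draw blood straight into EDTA and antioxidants, so that oxidation doesn't continue in the tube. Keep cholesterol as evidence that the drug acted.

Second, assay equal volumes of plasma with E06, which recognizes oxidized phospholipids, and with an antibody to apoB, which tracks particle number. A dot blot will do. Include native and oxidized LDL standards.

Third, and this matters most, define success as less oxLDL per milliliter. Set the threshold from your assay's precision and the variation among vehicle mice. Show E06 divided by apoB separately, since that tells you how oxidized each particle is.

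Fourth, check the answer chemically. Isolate LDL by gel filtration, pooling if you must, and measure lipid hydroperoxides or 8-isoprostane at equal protein concentrations. Then do our multiplication.

Fifth, if the total hasn't dropped, go after oxidation too. Mice lacking the oxidase Nox2 have less oxLDL, though some remains. Compare drug with vehicle inside each genotype, because the knockout has effects of its own.

Finally, if the transcripts fall, add back oxidized or native LDL at equal apoB. Only the oxidized form should restore them. Test every native batch, since LDL oxidizes during preparation and storage.

Be aware that this offset rests on limited, short-term evidence. Its mechanism is unsettled, and its consequences for vascular function are untested. With longer dosing, hyperlipidemic mice, or drugs that speed LDL clearance, measure both factors again.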